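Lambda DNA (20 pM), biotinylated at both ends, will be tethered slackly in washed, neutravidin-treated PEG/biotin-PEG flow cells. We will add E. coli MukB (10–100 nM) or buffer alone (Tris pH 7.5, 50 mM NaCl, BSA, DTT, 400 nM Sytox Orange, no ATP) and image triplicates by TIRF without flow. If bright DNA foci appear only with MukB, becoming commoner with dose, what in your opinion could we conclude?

Sytox Orange reports where DNA is, so a bright focus on a slack molecule indicates that extra DNA has been gathered into a small volume. The buffer control shares the dye, illumination and tethering, and the dose dependence further ties the foci to MukB.

Might MukB simply gather DNA at the biotin–neutravidin anchors? That would require an affinity for the anchors that there is no particular reason to expect, especially with PEG and BSA limiting adsorption, whereas MukB readily binds DNA. The anchors alone produce no foci in the control, and even MukB sitting at an anchor would have to gather DNA to make one. The attachment method therefore does not undermine the interpretation.

Report the fraction of molecules with foci at each concentration and the share of each molecule's fluorescence within them, which estimates how much DNA has been gathered.

You could conclude that MukB locally compacts slack DNA in a concentration-dependent manner, and that under these conditions it needs neither ATP nor MukEF to do so.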